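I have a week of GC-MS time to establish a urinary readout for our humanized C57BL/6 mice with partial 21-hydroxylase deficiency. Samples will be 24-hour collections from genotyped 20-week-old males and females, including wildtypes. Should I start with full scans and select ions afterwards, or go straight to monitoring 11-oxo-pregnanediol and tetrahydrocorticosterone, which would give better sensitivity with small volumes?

The second option commits you to particular products before you have seen what this species excretes. Such predictions usually inherit human chemistry, and when an animal modifies a compound further, extra sensitivity at the predicted mass cannot recover the signal that has moved elsewhere.

Choosing 11-oxo-pregnanediol correctly allows for the lack of adrenal CYP17A1, but overlooks how freely mice hydroxylate steroids. It has not been proved useless, yet you might spend your week on a weak discriminator. Tetrahydrocorticosterone falls in mutant females but is undetectable in males regardless of genotype, so your males could be left without a readout.

Start with full scans. The peak that works in both sexes is a tetrahydroprogesterone carrying three additional hydroxyls, with 6, 11 and 16 as the probable sites, and a human library may not recognise it. Compare mutants with wildtypes of the same sex, extracting traces at m/z 683, 652 and 562, the calculated values for its methyloxime-trimethylsilyl derivative. Inspect the full spectrum and retention index, because tetrahydrocortisol is isomeric. Then switch to selected-ion monitoring for sensitivity, using quantifier and qualifier ions that you have actually observed, and keep tetrahydrocorticosterone as a secondary measure for the females.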